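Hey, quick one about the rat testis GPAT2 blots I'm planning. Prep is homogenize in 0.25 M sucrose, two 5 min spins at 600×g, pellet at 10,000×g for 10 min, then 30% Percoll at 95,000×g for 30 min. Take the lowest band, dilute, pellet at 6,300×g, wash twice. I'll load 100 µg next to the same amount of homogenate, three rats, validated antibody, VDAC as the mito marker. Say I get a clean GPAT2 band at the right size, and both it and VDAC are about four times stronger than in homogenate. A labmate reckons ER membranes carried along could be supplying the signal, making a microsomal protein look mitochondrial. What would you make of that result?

Let's draw what each explanation predicts. With equal protein loaded, a mitochondrial protein should rise along with VDAC, and here both rise fourfold. If ER supplied all the GPAT2, that ER would have to be concentrated fourfold over homogenate too, purifying as efficiently as the mitochondria themselves.

Now we follow the membranes through the prep. Most microsomes stay in the supernatant at 10,000×g. Those carried along generally band above mitochondria in Percoll, and the 6,300×g spin and washes select against them again. Some ER will survive, but we expect it to be depleted per microgram of protein. Even if it stayed at its homogenate level, an ER protein would give a onefold signal, well short of four.

We should ask whether that logic transfers from liver, where this kind of prep was largely worked out. It relies on ER breaking into small, light vesicles while mitochondria remain larger and denser. Testis has mixed cell types with varied mitochondria, so we may recover some populations better than others, and sperm tails may be lost in the early spins. That can shift the exact enrichment, but it gives us no reason to expect bulk ER to concentrate in the bottom band. The VDAC enrichment shows that mitochondria are being selected as intended.

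The strongest version of your labmate's idea is that GPAT2 sits in ER tightly tethered to mitochondria. But Percoll separates much of that material into a lighter band, so matching VDAC would require GPAT2 to be confined largely to the portion that stays attached. That is possible, but much less likely.

We would read this as good evidence that GPAT2 is predominantly mitochondrial in rat testis, with ordinary ER carryover unable to explain it. A calnexin blot on the same samples would document ER depletion for your labmate. The result does not exclude a minor ER pool or identify which mitochondrial membrane holds the protein.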